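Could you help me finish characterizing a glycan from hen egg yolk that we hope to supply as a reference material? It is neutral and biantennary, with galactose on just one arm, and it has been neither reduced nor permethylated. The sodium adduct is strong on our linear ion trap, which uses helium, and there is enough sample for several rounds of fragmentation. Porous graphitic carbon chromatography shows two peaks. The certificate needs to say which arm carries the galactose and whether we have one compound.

I recommend reading the linkage at the branching mannose by two fragmentation routes, each judged against its own reference. Simply choosing the tallest cross-ring peak can put the wrong arm on your certificate.

1. Collect each chromatographic peak, leave it for six hours at room temperature, and reinject it. Anomers of one isomer each regenerate the same pair. If yours do not, analyze the fractions separately.

2. Isolate the sodiated glycan and fragment it at 30–40% normalized collision energy. Select the C ion that has lost the core GlcNAc residues.

3. Fragment that ion and select the product lacking the shorter arm. Write down that the arm came off last.

4. Fragment this product and measure the losses of 60, 90 and 120 Da. A longer 6-arm gives about 4 : 6±1 : 1±0.5 by this route, so the 90 Da loss leads even in pure material. Assign a longer 3-arm only if that loss is at least five times each of the others.

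5. Return to the intact glycan, remove the shorter arm first and the core last, and measure again. A longer 6-arm should now give the ordinary 1→6 pattern of 5 : 3.5±1 : 1±0.5. This fall in the 90/60 ratio, from about 1.5 to about 0.7, is your most valuable check.

6. Suspect a mixture if the 90 Da loss exceeds the range for its route without reaching fivefold dominance. Never subtract the ordinary pattern from the spectrum in step 4, because that creates a false 1→3 share of roughly 30% of the signal.

7. Run a known biantennary standard both ways before signing off. The ratios are empirical, and evidence for them across instruments and glycans is thin.

Certify the identity of the major isomer only, since the tolerances cannot exclude a little of the other.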